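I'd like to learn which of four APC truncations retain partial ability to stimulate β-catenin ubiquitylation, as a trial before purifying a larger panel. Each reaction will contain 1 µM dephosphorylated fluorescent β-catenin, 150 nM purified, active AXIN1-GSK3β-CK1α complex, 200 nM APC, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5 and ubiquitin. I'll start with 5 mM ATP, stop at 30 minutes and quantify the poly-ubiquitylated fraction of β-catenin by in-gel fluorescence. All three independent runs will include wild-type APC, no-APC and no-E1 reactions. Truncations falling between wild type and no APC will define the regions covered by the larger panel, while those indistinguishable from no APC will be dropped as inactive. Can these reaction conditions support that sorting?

Let's take a β-catenin molecule through the tube. It starts dephosphorylated, so it has to bind AXIN1, be primed by CK1α and then be phosphorylated by GSK3β before βTrCP can recognize it. The kinases are active, the ligase is neddylated, and 5 mM ATP is far more than these steps should consume. There's no proteasome or deubiquitylase added, so once the molecule gets a chain, it should stay in the product pool. The no-E1 lane will show whether the shifted signal depends on ubiquitylation.

But which of those steps actually needs APC? AXIN1 binds β-catenin and both kinases itself, and the ligase recognizes the phosphorylated substrate directly. APC can improve capture and handover, but the no-APC reaction has a complete route to the same product. You're looking for a difference in speed, which is only visible while substrate remains.

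So how much work is there to do in 30 minutes? With 1 µM substrate and 150 nM AXIN1 complex, each complex needs to process about seven molecules, or one every four to five minutes. Each ligase needs to handle ten, or one every three minutes. Those are modest demands, even allowing for several phosphorylations and ubiquitin transfers per molecule. I don't know your actual rates, but the no-APC reaction could plausibly be near its plateau when you stop.

Suppose it reaches 80% conversion with roughly first-order kinetics. A truncation that doubles the rate would give 96%, and a much faster wild type would give nearly 100%. A weaker but real stimulation could disappear into gel variation, and you'd drop that construct as inactive. Your controls would reveal the narrow window, but three repeats wouldn't widen it. Longer chains wouldn't rescue the comparison either, since a molecule counts as poly-ubiquitylated only once.

I therefore wouldn't sort the truncations on this untested 30-minute endpoint. First run wild type and no APC at, say, 1, 2, 5, 10 and 30 minutes. Then do your three runs at a time when wild type is still rising roughly linearly and stands well clear of no APC, leaving room to see partial activity.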